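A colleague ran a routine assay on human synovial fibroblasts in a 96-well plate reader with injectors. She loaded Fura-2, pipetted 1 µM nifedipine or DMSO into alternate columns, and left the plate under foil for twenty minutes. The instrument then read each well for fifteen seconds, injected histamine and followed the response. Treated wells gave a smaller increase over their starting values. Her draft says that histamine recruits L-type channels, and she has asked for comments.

The conclusion is premature, chiefly because nothing was measured while the plate sat under foil. Nifedipine alone can increase Ca²⁺ in lung fibroblasts and some other non-excitable cells. An elevated starting value cuts the calculated response unless the signals add, and even a finished transient may leave stores depleted. The evidence is narrow and may not extend to synovial cells, so she should check as follows.

1. Establish whether functional channels exist. Exchange the buffer for one with about 50 mM KCl in place of equimolar NaCl while reading, then give histamine. If only histamine works, an L-type contribution is unlikely and nifedipine has little to offer.

2. Move the drug addition inside the reader. In fresh wells, collect two minutes of baseline, inject light-shielded nifedipine to 1 µM, and read through the whole incubation. Five to ten minutes is a reasonable pilot, but keeping her twenty means recording all twenty. Take brief ratio pairs every 5–10 seconds, since ultraviolet light destroys the drug. Inject matched DMSO identically.

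3. Calculate ΔR = R − R₀ per well, where R is the background-corrected 340/380 ratio and R₀ is its mean before injection. Judge this against DMSO wells and baseline noise. A true increase sends the 340 nm signal up and the 380 nm signal down.

4. If the drug produces a rise, abandon it for this question. Subtracting drug-only wells cannot reverse changes in stores or signalling. Use depolarisation and a structurally unrelated blocker, also checked alone. Nickel is too unselective to settle the matter.

5. If the trace is flat, inject histamine with nifedipine still present. Compare peak and plateau with same-day DMSO wells, and repeat on independent plates.

Her claim stands if potassium evokes entry and a blocker with no signal of its own reduces both that entry and the histamine response. Failing that, she should explore store-operated and TRP channels by removing and restoring extracellular Ca²⁺.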